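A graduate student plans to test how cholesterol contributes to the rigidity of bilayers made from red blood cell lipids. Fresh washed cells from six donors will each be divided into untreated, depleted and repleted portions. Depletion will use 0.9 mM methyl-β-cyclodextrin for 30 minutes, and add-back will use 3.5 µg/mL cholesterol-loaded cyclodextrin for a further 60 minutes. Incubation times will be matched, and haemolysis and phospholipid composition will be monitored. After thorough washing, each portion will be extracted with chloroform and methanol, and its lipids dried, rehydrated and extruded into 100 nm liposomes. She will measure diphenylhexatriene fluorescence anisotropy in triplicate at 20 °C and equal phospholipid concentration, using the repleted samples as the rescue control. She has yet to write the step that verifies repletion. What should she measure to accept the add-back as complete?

The dye in this experiment never meets a red cell. It reports on liposomes made from extracted lipids, so repletion has to be defined by what those liposomes contain.

With intact cells, we would worry that added cholesterol was merely stuck to the surface, or had settled differently between the leaflets. A total cholesterol assay could then suggest a recovery that had not happened. Here, however, extraction erases that history. Once dissolved and rebuilt into a bilayer, a cholesterol molecule behaves the same wherever it came from, so a probe of accessibility on the cells would add little. Carried-over cyclodextrin is also unlikely to matter after thorough washing and extraction, while cell damage and phospholipid changes are already being monitored.

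Could she simply trust the dose and the hour of incubation? A millilitre of packed red cells holds roughly a milligram of cholesterol, so even a 1% suspension contains about 10 µg/mL. Whether 3.5 µg/mL can replace the loss depends on cell density, and on whether that figure means cholesterol or the whole complex, which is mostly cyclodextrin. Incomplete repletion is therefore a real possibility. Nor can recovered anisotropy serve as proof, since that would assume the very relationship she is testing.

She needs a chemical measurement, then, and the denominator matters. Cholesterol per sample varies with recovery, whereas bilayer order depends on cholesterol relative to phospholipid. The stage matters too. The extract will probably resemble the finished liposomes, but the two lipids need not survive rehydration and extrusion in equal proportion. Since she already needs the phospholipid concentration to match her samples, she can settle this with one more aliquot.

She should measure the molar ratio of cholesterol to phospholipid in the extruded liposomes from all three portions, using a cholesterol oxidase assay with detergent and a lipid phosphorus assay on material free of phosphate buffer. She can accept add-back as complete when the depleted ratio has clearly fallen and the repleted ratio matches the same donor's untreated value within a margin set beforehand, perhaps 5 to 10% depending on assay precision. I am confident that this is sufficient for the bilayers she is studying.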